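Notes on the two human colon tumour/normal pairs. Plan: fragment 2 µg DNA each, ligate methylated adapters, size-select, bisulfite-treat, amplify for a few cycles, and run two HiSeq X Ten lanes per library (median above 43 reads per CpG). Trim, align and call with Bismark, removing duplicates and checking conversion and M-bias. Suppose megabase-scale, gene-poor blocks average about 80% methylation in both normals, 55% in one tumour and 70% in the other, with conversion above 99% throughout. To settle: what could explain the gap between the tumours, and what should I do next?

The gap most likely reflects different depths of block hypomethylation, different tumour purity, or both. The next step is to estimate purity and copy number, then compare the corrected block means.

These blocks look like partially methylated domains, which replicate late and lose methylation over many divisions. Stromal and immune cells mask that loss. For example, if cancer cells were 50% methylated in both tumours and other cells 80%, purities of roughly 83% and 33% would give the observed values.

Could the software contribute? Workflows typically shift averages over thousands of well-covered CpGs by a point or two at most, and all four samples share one pipeline. That cannot produce a 15-point gap, so realignment is unnecessary. Conversion above 99% also leaves under a point of error from unconverted cytosines.

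Estimate purity from copy-number and allele-balance profiles, backed by histology, and compare the same copy-neutral blocks in each pair. If the gap closes after correction, cell mixture explains it. If it persists, the cancer cells themselves differ.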